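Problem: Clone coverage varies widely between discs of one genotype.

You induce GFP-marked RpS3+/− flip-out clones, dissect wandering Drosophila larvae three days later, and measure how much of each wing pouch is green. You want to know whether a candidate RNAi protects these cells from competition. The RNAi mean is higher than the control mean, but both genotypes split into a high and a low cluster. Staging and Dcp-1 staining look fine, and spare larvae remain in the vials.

Likely cause: The samples mix males and females. Minute cells cover substantially less of the pouch in males, although border apoptosis shows no detectable sex difference. The pooled mean is pM + (1 − p)F, where p is the male fraction and M and F are the male and female means. Extra females in the RNAi sample can therefore mimic rescue.

Remedy:

1. Sex the spare larvae before dissection and check whether males account for the low cluster.
2. Compare RNAi and control within one sex and one heat-shock batch, since batches also differ.
3. Calculate coverage as loser area divided by pouch area.
4. Image the full depth, because dying cells tend to lie basally. Score the apoptotic fraction of losers within 8 µm of winners, and separately in clone centres.

Reduced border death supports protection, even if coverage does not rise. Higher coverage with unchanged border death suggests altered growth.

Changing the FLP source is unlikely to help, as the gap persists with autosomal hs-FLP and is absent in neutral clones.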